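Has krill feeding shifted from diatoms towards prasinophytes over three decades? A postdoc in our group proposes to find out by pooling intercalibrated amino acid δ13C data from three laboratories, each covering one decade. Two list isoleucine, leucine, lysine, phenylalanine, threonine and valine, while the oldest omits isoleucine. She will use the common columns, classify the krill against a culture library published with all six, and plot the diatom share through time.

Trimming to the common columns is the natural first move, but it could hide or distort the trend. In one culture library, diatoms and prasinophytes overlap without isoleucine, though labels keep coming. Isoleucine may supply a difference of its own, or it may help cancel variation within the groups.

She should fit her library on both panels, subtracting each sample's mean over the panel concerned, and compare cross-validated errors for that pair. If it blurs and the old isoleucine values are unobtainable, she should drop the diatom share and compare decades amino acid by amino acid, centred over the shared five.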